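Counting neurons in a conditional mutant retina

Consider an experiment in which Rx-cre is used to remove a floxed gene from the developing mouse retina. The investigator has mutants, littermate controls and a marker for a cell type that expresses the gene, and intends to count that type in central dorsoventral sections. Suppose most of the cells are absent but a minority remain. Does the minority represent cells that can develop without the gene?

Stain the remaining cells for the gene's protein before answering. When Rx-cre acts on floxed Nfia, large portions of nasal retina lose NFIA altogether, whereas other regions retain a sparse population of positive cells. The AII amacrine cells that persist there still make NFIA, probably having escaped recombination. Pooled counts demonstrate the loss well enough, but their remainder is no evidence of independence from the gene.

Record the nasal side of each eye as well, because a central dorsoventral section contains no nasal retina. The nasal bias is known for Nfia in one colony, so other crosses need their own check. Double-label oriented wholemounts for the protein and a marker of cells that normally express it at that age. For nasal, dorsal and ventral fields in turn, divide mutant double-positive density by littermate density in the same region.

Larger dorsal and ventral quotients mean that the usual sections miss the most complete deletion. In that event, begin by trying a separate nasal count against position-matched controls, and let protein loss, rather than cell loss, decide which fields are counted.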